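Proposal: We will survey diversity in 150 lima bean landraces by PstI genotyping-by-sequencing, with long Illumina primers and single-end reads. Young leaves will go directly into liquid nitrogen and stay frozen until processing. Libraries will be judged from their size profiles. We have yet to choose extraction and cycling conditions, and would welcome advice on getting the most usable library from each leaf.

Review: Degradation is the first thing most reviewers would query, but immediate freezing deals with it. What catches my attention is that a single separation will supply all your diagnoses. Substances that travel together appear as one, and the signal is usually attributed to the best-known candidate. In enzymatically cross-linked milk, for example, whey proteins can seem untouched by chromatography while a gel shows them declining, probably because new products emerge beneath their peaks.

For a short peak in your libraries, the best-known candidate is primer dimer. Yet leaves carry many copies of organelle DNA, and a small amplicon from these would look identical. You could lose yield while troubleshooting the wrong ingredient.

In common bean PstI libraries, a dominant 90 bp product most likely depends on mitochondrial DNA, apparently through partial primer matches. Lima bean may behave similarly, so first compare total, mitochondrial, chloroplast and nuclear DNA with lambda DNA and water. A product restricted to the first two would point to mitochondria. In that event, extract from nuclei pelleted through buffer with 0.5% Triton X-100 (200 g, 10 minutes), and use two-step PCR with annealing at 72°C. This combination suppresses the common bean product. If it transfers, your traces before size selection should lose the spike and keep the broad distribution.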